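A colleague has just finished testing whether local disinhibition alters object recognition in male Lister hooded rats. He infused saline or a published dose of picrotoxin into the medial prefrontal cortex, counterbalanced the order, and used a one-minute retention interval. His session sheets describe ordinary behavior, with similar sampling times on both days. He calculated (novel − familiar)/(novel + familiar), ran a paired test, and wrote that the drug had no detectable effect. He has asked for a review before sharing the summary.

His analysis stands. I would question a published picrotoxin dose in the ventral hippocampus, where 100–150 ng per side can trigger seizure signs and cut sample exploration, making memory look worse than it is. Tolerability depends on site, however, and his cannulae were prefrontal, where visible signs are not generally expected at such doses. Experience varies between laboratories, so each should consult its own observations, and his session sheets already supply that check. He should circulate the summary as planned, with the treatment difference and its confidence interval.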